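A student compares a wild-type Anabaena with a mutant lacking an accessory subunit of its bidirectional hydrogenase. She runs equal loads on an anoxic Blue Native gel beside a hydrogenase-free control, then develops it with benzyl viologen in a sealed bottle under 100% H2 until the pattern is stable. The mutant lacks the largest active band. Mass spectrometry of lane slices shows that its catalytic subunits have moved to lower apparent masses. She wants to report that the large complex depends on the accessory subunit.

A hydrogenase band reflects both the complex present and the hydrogen available to it during staining.

Question 1. When can this make a missing band misleading?

Answer. It can mislead when gels are developed in an anaerobic chamber's few percent H2. Dissolved hydrogen is then only around 30 µM, and some intact complexes, including major ones, may fail to stain.

Question 2. Does that concern apply to her gel?

Answer. It does not, because her bottle held pure hydrogen, which gives about 0.8 mM in solution. Both strains had ample substrate, and she waited for slow bands to appear. She has no reason to repeat the stain under a different gas.

Question 3. What should she conclude?

Answer. She should go ahead with the ordinary reading that the large complex fails to form or hold together without the accessory subunit. The shift of the catalytic subunits supports this independently of the stain. She can now propose compositions by comparing apparent masses with summed subunit masses, noting that some smaller forms may arise during electrophoresis.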